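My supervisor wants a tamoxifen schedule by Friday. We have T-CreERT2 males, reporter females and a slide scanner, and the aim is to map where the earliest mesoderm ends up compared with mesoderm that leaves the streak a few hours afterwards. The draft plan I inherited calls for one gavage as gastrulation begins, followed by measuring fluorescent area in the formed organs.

This plan trusts the drug to clear between cohorts, but activity lasts at least a day. T is also weaker early, which probably explains why I should expect late mesoderm to label about three times more fully. Gavaging a day before T appears would only make labelling sparse. I'll instead stagger doses progressively later across litters, calculate labelled area over total area for each tissue, and assign the earliest origin to tissues that go dark soonest. For a positive label of those cells, I'll look for a driver that later mesoderm doesn't express.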